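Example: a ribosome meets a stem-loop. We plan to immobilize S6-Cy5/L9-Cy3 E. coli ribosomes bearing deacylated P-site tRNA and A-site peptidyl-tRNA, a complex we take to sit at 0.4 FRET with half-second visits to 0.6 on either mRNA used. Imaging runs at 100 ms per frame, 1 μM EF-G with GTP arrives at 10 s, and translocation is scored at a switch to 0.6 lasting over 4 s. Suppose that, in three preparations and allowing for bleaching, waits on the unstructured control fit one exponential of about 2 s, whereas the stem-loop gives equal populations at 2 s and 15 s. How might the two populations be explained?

A reading of 0.6 can mean either translocation or a spontaneous visit to the nonrotated state, so the 4 s cutoff has to separate the two. If visits are roughly exponential with a mean of 0.5 s, the chance that one outlasts 4 s is exp(−8), or about 1 in 3,000. Even ten or twenty visits during a long wait would cause under 1% of ribosomes to be miscounted. That cannot create a population containing half the traces, and the control, which makes the same visits, shows only one.

We can therefore read the two populations as a real effect of the stem-loop. About half the ribosomes translocate at the control rate, roughly 0.5 per second, while the rest do so at roughly 0.07 per second, some seven to eight times more slowly. A uniform barrier would slow them all, so the simplest explanation is two states or pathways that do not exchange quickly compared with translocation.

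In the fast group, the hairpin may be readily unwound, already frayed or folded in a form that offers little resistance. In the slow group, it may resist unwinding at the mRNA entry channel or contact the ribosome in a way that delays EF-G action. The 15 s would then reflect either slow passage through the obstacle or escape to the fast pathway. The kinetics leave the structure of the paused state open, but they indicate that the stem-loop delays about half the ribosomes that meet it.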